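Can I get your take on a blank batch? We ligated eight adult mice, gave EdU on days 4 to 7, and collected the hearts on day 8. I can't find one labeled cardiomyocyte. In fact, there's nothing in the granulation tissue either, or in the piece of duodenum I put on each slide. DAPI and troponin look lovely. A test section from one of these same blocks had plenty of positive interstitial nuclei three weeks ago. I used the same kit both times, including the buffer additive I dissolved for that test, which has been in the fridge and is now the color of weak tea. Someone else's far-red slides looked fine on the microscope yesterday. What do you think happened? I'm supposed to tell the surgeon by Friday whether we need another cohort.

Your buffer additive has almost certainly oxidized. That needs only a restain, though your early labeling window may still mean another cohort. The additive is the reducing agent, usually ascorbate, that keeps copper in the form the click reaction needs, and it turns yellow or brown as it goes off. The earlier positive section shows that EdU reached at least that mouse, while blank duodenum and granulation tissue throughout point to failed detection. Incorporated EdU is stable in the blocks.

You can settle this in a day. Take spare sections from the block that worked, with duodenum, and stain one using the old additive and one using fresh. If you have no unopened additive, make 100 mM sodium ascorbate in water, about 20 mg/mL, and use it at one tenth of the final reaction volume. Mix the cocktail in the kit's order, adding the reducing agent last, apply it within 15 minutes and incubate for 30 minutes in the dark. If only the fresh reaction lights up, you have your answer.

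If both stay blank, the next suspects are a mixing error, such as omitted copper, or a deteriorated dye azide. Repeat with a borrowed working kit, and put your old positive slide under your own imaging settings, since your colleague's slides only show that the hardware works.

Once the signal returns, stain a section from all eight mice and check each for labeled granulation tissue, which confirms dosing animal by animal. Don't judge that by cardiomyocytes, because they label so rarely in adults that a good section can have none. The blank slides can often be rescued by soaking off the coverslips in PBS and repeating the click reaction. From now on, freeze the additive in single-use aliquots at minus 20 °C and discard any that discolor.

Ask the surgeon to hold a provisional slot. After permanent ligation, cardiomyocyte DNA synthesis tends to peak around days 12 to 15, so days 4 to 7 may miss most of it. Before Friday, score several restained sections per heart across the border and infarct. If interstitial cells label but myocytes barely do, and your question goes beyond the first week, book a cohort with daily EdU on days 12 to 15 and harvest on day 17. Timing may vary with strain, sex and age, so pilot a few staggered windows first.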